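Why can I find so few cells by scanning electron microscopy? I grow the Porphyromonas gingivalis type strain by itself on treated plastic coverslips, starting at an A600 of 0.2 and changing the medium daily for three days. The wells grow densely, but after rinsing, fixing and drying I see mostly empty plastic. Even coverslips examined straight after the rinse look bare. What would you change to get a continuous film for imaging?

Try twentyfold fewer cells. Your coverslips are bare before fixation despite good growth, which suggests poor attachment. Adding more bacteria is tempting, but crowded starting cultures of P. gingivalis can produce little or no biofilm. An A600 of 0.01 takes hold even with daily medium changes. Multiply your final volume by 0.01 and divide by the stock A600 to get the volume to add.

This rests on one lab's qualitative experience, so compare densities from 0.003 to 0.3 by blank-corrected crystal violet on rinsed coverslips before booking the microscope again.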